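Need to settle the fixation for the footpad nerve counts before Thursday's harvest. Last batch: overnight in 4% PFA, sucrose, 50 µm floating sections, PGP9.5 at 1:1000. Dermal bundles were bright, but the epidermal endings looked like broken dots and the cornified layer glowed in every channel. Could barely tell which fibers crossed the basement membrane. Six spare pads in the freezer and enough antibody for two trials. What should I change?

Fix more lightly on Thursday: use Zamboni's for 2 to 4 hours at 4°C, or 2% PFA if you have none. Overnight 4% PFA probably masked PGP9.5 in the fine endings and increased the autofluorescence. Wash well, sink in 30% sucrose, and cut at 50 µm perpendicular to the surface.

Assuming the spare pads were also fixed overnight, they can only test rescue and staining:

1. Use the first trial to compare sections with and without retrieval in citrate, pH 6, at 80°C for 20 to 30 minutes. Give both 0.3% Triton and primary at 1:1000 for 48 hours at 4°C, or overnight at room temperature if time is short. Improvement with retrieval supports overfixation, while fibers visible only at the cut faces indicate poor penetration.

2. Save the second for the new tissue, comparing 1:500 with 1:1000.

In both, use a far-red secondary and include a no-primary control, since the cornified layer always glows somewhat. Count from confocal stacks at 1 µm steps, because winding fibers look dotted in single planes. If crossings remain ambiguous, add collagen IV from another host species to mark the basement membrane.

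Keep the batches separate in the analysis, as fixation changes the counts.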